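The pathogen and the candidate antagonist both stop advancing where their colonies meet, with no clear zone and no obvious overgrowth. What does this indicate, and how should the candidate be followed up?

This is usually called deadlock, or mutual inhibition on contact. Each organism holds its territory but cannot invade the other's, which suggests competition for space and nutrients or short-range chemical defense. There is no sign of a strong diffusible antibiotic on this medium. It is a common result, and I'd keep the candidate at medium priority, since holding ground can be enough to protect a wound or root that it reaches first.

Keep the plates another one to two weeks, marking both fronts on the base, because some deadlocks turn into slow replacement. Meanwhile, repeat with three or four plates per pairing, including each organism alone, each against itself and the pathogen against a non-antagonistic isolate. If the pathogen grows just as far toward the candidate as toward itself or the inactive neighbor, your apparent inhibition mostly reflects occupied space.

Next, examine the junction at 400× for coiling, penetration, or swollen and empty hyphae. This is easiest if you grow the pair on a thin film of agar on a slide. A stalled colony may be alive or dead, so also transfer plugs from the junction and 5 and 10 mm into the pathogen's side to fresh agar, ideally one that suppresses the candidate, alongside plugs from pathogen-only plates. Normal regrowth means the pathogen was only held back. Failure suggests killing and raises the candidate's priority, unless the candidate grows out of the plug and could still be suppressing it. Check a second pathogen strain too, as killing can be strain-specific.

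Try quarter-strength medium and a two or three day head start for the candidate too, since nutrition and timing often change the outcome. I'd leave filtrate and volatile assays until you know it is useful.

The deciding test is on host tissue. Apply the candidate two or three days before the pathogen, at the same time, and a day after, starting at around a million spores per mL for a fungus or 100 million cells per mL for a bacterium. Include untreated, pathogen-only and candidate-only controls. Protection only when it arrives first points to a preventive competitor worth developing. If it fails to reduce disease in two runs, even with that advantage, freeze a stock and move on.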